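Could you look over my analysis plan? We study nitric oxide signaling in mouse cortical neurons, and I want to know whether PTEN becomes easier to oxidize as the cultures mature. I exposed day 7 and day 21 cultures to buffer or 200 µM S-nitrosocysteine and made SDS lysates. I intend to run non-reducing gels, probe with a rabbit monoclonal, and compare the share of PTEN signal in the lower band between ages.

Compare how much of the upper, reduced band each age loses. S-nitrosocysteine can produce oxidized PTEN that an antibody barely recognizes, so the lower band's share could understate both responses and hide a difference. This is known from one monoclonal in rat smooth muscle, so test it in your neurons.

Make three aliquots per lysate, after removing any free alkylator. Give them vehicle, 20 mM ascorbate or 20 mM DTT for 30 minutes in darkness at 25°C. Add non-reducing sample buffer with 100 mM maleimide and run them side by side.

Normalize reduced bands to a total-protein stain, because combined PTEN signal may itself drop. From the vehicle aliquots, calculate 100 × (1 − treated/untreated), using each age's own buffer control.

Before calling that loss reversible oxidation, check that DTT brings treated and control samples to the same intensity. If DTT restores the band and ascorbate does not, a disulfide is likely, but prove your ascorbate on a known S-nitrosothiol. Return to your original plan only if the two bands together match the DTT signal in every condition.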